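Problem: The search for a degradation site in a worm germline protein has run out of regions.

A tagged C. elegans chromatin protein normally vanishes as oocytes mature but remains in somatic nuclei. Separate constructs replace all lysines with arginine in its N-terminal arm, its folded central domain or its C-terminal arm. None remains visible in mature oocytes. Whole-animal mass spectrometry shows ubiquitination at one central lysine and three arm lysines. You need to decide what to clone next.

The effects of substitutions do not always add up. A change that stabilizes a protein on its own can be cancelled by other changes in the same construct, so timely loss of a block mutant does not exclude any lysine within it. Damage to the fold is one possible explanation, but it is unproven. Such masking has little documentation, and smaller mutants are the way to learn whether it affects your protein.

1. Shortlist the four ubiquitinated sites, regardless of the earlier negatives. The evidence need not come from oocytes. Use conservation and surface exposure only as weaker guides to further candidates.
2. Make four single mutants and one construct combining the four. This is the decisive step, because the central domain now carries at most one change. Avoid relying on a lysine-free version or its add-backs, which could hide the effect again. More lines of the old constructs will not help either.
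3. Express the variants inducibly, in case a persistent protein harms the germ cells.
4. Measure old and new mutants against wild type in immature germ cells, before removal begins, and in somatic nuclei. If a mutant is dim there, its absence from mature oocytes is especially uninformative. Ordinary brightness does not guarantee a true negative.
5. For every independent line, divide the number of oocytes retaining signal by the number examined at the same stage. Be wary of residual signal found in only a few lines.
6. Split a persistent set into the suspected residue and the remaining three. The effect is localized if only the single mutant persists. If all singles clear normally, test small combinations for redundancy.
7. Examine nuclear localization and recovery after photobleaching to exclude tighter chromatin binding. Reserve the term "ubiquitin acceptor" until you have direct biochemical evidence from these cells.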